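Dear student,

Put curcumin in an emulsion droplet with the tracer DiD, and the tracer dims, for reasons nobody knows. Cells could swallow just as many droplets as before, and you would still think that the drug had reduced their uptake.

Or take a drug that destroys the gene activators CBP and p300. It can unexpectedly raise production of an introduced protein. The surplus may disguise weaker binding to chromosomes, so that the protein seems not to need those activators. In both cases, the intervention changes how much signal a given amount of activity yields. Now to your plan.

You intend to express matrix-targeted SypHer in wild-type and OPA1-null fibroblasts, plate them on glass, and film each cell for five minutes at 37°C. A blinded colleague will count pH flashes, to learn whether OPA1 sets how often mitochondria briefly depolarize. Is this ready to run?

You too are reading one process through another, and your intervention could alter either. The knockout corresponds to the drugs, depolarization to uptake or binding, and the pH response to brightness or protein supply. Cells lacking OPA1 can depolarize normally while barely flashing, so you could wrongly conclude that the events had stopped. Laboratories disagree on this, so test your own lines.

Calibration can correct a dim tracer, but it cannot recover a pH change that never occurred. Add 20 nM TMRM, a voltage dye, and image it at 561 nm alongside SypHer at 488 nm, at least once per second. Find abrupt, reversible losses in TMRM alone, then look for a simultaneous SypHer rise. For each genotype, report both depolarizations per minute and the fraction that flash.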